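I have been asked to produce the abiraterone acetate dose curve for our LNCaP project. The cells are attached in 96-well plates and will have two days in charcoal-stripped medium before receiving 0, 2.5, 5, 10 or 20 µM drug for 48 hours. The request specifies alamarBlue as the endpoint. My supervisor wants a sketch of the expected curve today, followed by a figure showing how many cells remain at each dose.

My instinct is to sketch a falling curve, but under these conditions I should draw fluorescence climbing above vehicle, most clearly at 10 and 20 µM. Beside it I will draw cell number as flat or slightly down. The signal depends on both the number of cells and the dye each one reduces, and this drug appears to increase reduction per cell. The figure therefore has to come from DNA or counts, which is the main change I need to make to the request.

First I will titrate seeding density and dye incubation to find the linear range, starting with 3% reagent for two hours.

Next I need vehicle wells in both complete and stripped serum. Stripping lowers fluorescence, ATP and DNA by itself, so the stripped-serum vehicle is my reference for the drug.

I will also put drug and dye into wells without cells. I expect these to be clean, but that only rules out direct chemistry. A straight standard curve from untreated cells is equally silent about how treated cells behave.

At every dose I will run matched wells for resazurin, DNA and ATP, and look at the cells before lysing any. I will subtract blanks, express each result as a fraction of vehicle, and work out R = relative fluorescence / relative DNA. Then 100 × (R − 1) gives the percentage by which the dye overstates DNA-estimated cell number.

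If R exceeds one across independent experiments, my legend will say that reducing activity per unit DNA increased. I will write "growth" only if DNA or counts go up, and "death" only with a dedicated assay. Cytoplasmic reductases might be responsible, but that is unproven.

The evidence for this rise comes from a single laboratory, so my sketch gets a direction only. My pilot will supply the size.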